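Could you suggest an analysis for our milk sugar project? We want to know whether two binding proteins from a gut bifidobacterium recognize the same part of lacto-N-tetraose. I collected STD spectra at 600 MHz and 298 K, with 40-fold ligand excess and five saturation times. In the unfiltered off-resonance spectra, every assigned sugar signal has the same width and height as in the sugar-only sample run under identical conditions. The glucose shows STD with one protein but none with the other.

STD signals arise when saturation passes from a protein to nearby protons of a bound ligand, which then carries it into solution. That same exchange can severely broaden protons whose shifts change greatly on binding. When it does, a central contact may give no STD, and percentages must give way to a qualitative reading.

Your sugar signals keep their free widths and heights with both proteins, so nothing has been lost this way. Go ahead with ordinary epitope maps.

1. Calculate STD = (I_off − I_on)/I_off for each resolved proton at each saturation time.
2. Fit STD(t) = STD_max × (1 − exp(−k_sat × t)). Take STD_max × k_sat as the initial slope, which reduces bias from differences in longitudinal relaxation.
3. For each protein, set the largest slope to 100% and scale the others to it.
4. Compare the two patterns residue by residue.

Because the glucose stays sharp, report it as "no contact detected" for the protein with which it lacks STD. The percentages describe relative contact within each complex and do not rank affinities.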